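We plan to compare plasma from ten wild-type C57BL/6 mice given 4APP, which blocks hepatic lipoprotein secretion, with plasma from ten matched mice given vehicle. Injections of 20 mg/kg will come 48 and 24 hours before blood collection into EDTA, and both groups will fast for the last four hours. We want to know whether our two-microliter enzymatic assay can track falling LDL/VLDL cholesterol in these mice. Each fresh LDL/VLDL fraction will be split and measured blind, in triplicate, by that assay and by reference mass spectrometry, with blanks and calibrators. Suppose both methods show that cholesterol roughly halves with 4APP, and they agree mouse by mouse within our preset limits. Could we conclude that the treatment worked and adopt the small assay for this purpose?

Wild-type mice carry most of their cholesterol in HDL, so the LDL/VLDL signal starts small and 4APP makes it smaller. Could two microliters be too little to follow it? An assay near its floor would flatten or scatter at the low end and part company with mass spectrometry. Here the methods agree mouse by mouse, including the treated animals, so sensitivity is demonstrated where it is needed.

Might the drug or the EDTA distort the enzymatic reaction? Interference with the enzymes or their peroxide signal could mimic a fall in cholesterol, but mass spectrometry depends on neither. It would not show the same halving, and EDTA is present in both groups anyway.

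What about the fractionation, which both methods share? Some HDL could carry over, and 4APP can lower HDL too. If HDL cholesterol were four times LDL/VLDL cholesterol and 5% carried over, it would contribute 0.2 parts in 1.2, or about a sixth of the signal. Even its complete disappearance could not halve the total. That would take a gross separation failure, which nothing here suggests, and both methods would still be measuring identical material.

Could feeding or chance explain the difference instead? The matched groups share an injection schedule and a four-hour fast, which limits variation from recent meals. With ten mice each, even a 25% spread between animals gives a standard error for the difference of about 11% of the control mean, so a 50% fall is more than four standard errors. It is also the expected direction when the liver stops releasing lipoproteins while clearance continues. Any contribution from reduced appetite would still be a real fall for the assay to track.

Yes, I would conclude with good confidence that the treatment lowered LDL/VLDL cholesterol and that the small assay tracks the fall over this range. Go ahead as planned, and adopt it for this purpose if the results come out as described.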